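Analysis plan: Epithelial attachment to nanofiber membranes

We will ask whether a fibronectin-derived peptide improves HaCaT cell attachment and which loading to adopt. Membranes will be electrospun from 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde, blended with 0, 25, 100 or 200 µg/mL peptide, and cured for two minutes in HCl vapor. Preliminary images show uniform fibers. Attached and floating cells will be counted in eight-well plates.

Only membranes transferred dry into 1 M NaOH for 12 hours at room temperature will enter the loading comparison. Washing first with water or medium leaches the peptide, even at higher loadings, and would make an active peptide appear useless. Peptide-free controls will receive the same corrosive bath because alkali can alter adhesion.

Membranes will then be washed with medium until its pH is unchanged, mounted, exposed to UV for 12 hours, and conditioned in medium for 6 hours at 37 °C. Each well will receive 50,000 cells in 500 µL.

The primary outcome is attached / (attached + floating), measured at four hours after shaking at 50 rpm for 10 minutes. Unshaken attachment and proliferation discriminate poorly and will not guide selection. We will adopt the lowest loading on the response plateau. Soluble peptide at 100 µg/mL should reduce attachment, while scrambled peptide should not.

Retention will be checked with fluorescent peptide, pH-matched standards and a dye-only alkali control. We will not infer covalent bonding or stability over weeks.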